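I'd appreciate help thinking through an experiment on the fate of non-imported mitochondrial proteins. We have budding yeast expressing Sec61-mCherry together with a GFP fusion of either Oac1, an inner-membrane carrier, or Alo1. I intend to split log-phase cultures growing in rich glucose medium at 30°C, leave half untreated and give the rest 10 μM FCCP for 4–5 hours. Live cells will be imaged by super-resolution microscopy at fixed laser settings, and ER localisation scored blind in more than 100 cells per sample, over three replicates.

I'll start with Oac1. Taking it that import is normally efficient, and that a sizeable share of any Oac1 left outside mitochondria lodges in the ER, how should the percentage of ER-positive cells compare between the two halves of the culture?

Oac1 needs the inner-membrane potential for insertion by TIM22. In untreated cells, efficient import leaves little available to reach the ER. FCCP dissipates that potential, so Oac1 made during treatment accumulates outside mitochondria and, on the stated assumption, a sizeable share lodges in the ER. Previously imported protein should remain mitochondrial.

FCCP also affects other proton gradients and energy supply. To abolish the expected signal, it would have to suppress protein synthesis almost completely, which is unlikely in yeast making ATP by fermentation in rich glucose. To create the signal independently of import failure, it would have to send normally importable Oac1 to the ER by some additional route, a much less likely explanation than its direct effect on carrier import. Fragmented mitochondria may lie close to the ER, but their puncta should be distinguishable from continuous perinuclear and cortical Sec61 outlines.

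The percentage of ER-positive cells should therefore be near zero in the untreated half and substantially higher after FCCP. Positive cells will probably show both ER fluorescence and residual signal in fragmented mitochondria, with the exact percentage depending on expression and the scoring threshold.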